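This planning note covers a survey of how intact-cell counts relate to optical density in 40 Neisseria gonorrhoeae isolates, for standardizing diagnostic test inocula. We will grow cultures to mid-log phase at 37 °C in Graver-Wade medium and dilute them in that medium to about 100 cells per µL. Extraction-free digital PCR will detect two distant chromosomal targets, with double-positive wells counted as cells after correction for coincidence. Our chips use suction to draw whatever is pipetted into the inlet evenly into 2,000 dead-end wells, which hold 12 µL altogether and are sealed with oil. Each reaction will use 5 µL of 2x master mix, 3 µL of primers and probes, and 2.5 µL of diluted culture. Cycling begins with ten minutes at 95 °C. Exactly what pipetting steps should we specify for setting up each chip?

The recipe totals 5 + 3 + 2.5 = 10.5 µL, against a chip capacity of 12 µL, which might suggest topping it up. However, suction distributes whatever is loaded evenly, so each well should simply fill to 10.5/12, or about 88%, with oil following. Because the wells are dead-ended, the whole sample is counted, and concentration follows from the 2.5 µL of culture added. The master mix ends up at 2 × 5/10.5 = 0.95x, which should work, whereas topping up with water would lower it to 2 × 5/12 = 0.83x.

Crowding is modest. Each chip receives about 2.5 × 100 = 250 cells, or 250/2,000 = 0.125 per well. Even three times that loading would remain correctable for coincidence.

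The order of addition matters more, because both targets must stay together until partitioning. Lysis at 95 °C occurs safely after sealing, but gonococci are prone to autolysis, and master mix may contain detergent. Earlier lysis and chromosome breakage could turn double positives into single positives, possibly to different degrees among isolates. No lysis rate is given, so a safe holding time cannot be calculated.

Loading the culture separately would avoid that contact, and this chip permits it: each addition is spread evenly, and dead-end wells cannot wash out. However, this relies on suction persisting between additions and on mixing within the wells. The stated loading behavior supports the former, since the combined volume is below capacity. For the latter, assuming a 200 µm well and a polymerase diffusivity of 50 µm²/s, mixing takes about 200²/(2 × 50) = 400 seconds, and several times less during the ten-minute hot start.

The protocol should therefore specify sequential loading. Premix 5 µL of master mix with 3 µL of primers and probes. Pipette 2.5 µL of freshly diluted, gently mixed culture into the inlet and let it draw in, follow immediately with the 8 µL of reagents without admitting air, then seal with oil and cycle.

This should preserve target linkage, although confidence in the size of the benefit is only moderate. Before the survey, compare sequential and premixed loading on one isolate, checking for even amplification and fewer single-positive wells.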